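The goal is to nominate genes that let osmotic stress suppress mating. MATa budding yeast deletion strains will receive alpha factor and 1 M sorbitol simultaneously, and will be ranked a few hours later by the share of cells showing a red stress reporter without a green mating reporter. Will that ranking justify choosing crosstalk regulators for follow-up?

The ranking could reflect survival. With 10 µM alpha factor, this sorbitol dose kills about a third of cells within two hours, and death can produce false red signal. Switch to 0.75 M KCl with 10 µM alpha factor, a recipe differing in chemistry and strength that gives about fivefold less death. Mutants may vary, so stain each with 0.01% methylene blue before treatment, at two hours and at the endpoint. Check red signal against identically treated, unstained, reporter-free cells. Exclude blue cells, then rank the strains on their survivors.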